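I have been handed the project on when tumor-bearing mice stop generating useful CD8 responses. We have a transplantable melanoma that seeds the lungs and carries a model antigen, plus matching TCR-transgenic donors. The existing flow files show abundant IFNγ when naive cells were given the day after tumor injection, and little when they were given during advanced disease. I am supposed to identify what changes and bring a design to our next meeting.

These data arise from injecting a suspension of tumor cells, many of which die, and then asking fresh T cells what they encounter in the node. On day 1, that debris may be activating antigen-presenting cells. Our good response is therefore probably an injection artifact, and I should treat it as a positive control.

The crucial missing group has small, established nodules and clean nodes. I expect enough antigen there for activation, but few effectors.

First, I will transfer on roughly days 1, 7 and 14, include unchallenged recipients, and keep harvest intervals identical so that exposure time is matched.

Second, I will add a stable line that stays out of nodes. An aggressive tumor could invade during the assay, and the stable line also tests whether progressive growth matters.

Third, I will map invasion on both transfer and harvest days, using qPCR for a tumor-specific transcript relative to a housekeeping gene. Unchallenged nodes will set the threshold, and spikes of 1 to 1,000 tumor cells will establish sensitivity. I am aiming for about ten cells per million, with culture outgrowth as confirmation.

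Fourth, I will stain CD69 at 24 hours, before it fades. Separate mice will provide intracellular IFNγ five days after transfer, following a five-hour peptide restimulation.

Fifth, I will read these together. Poor IFNγ suggests ignorance only if CD69 stays at baseline. Normal CD69 induction points to incomplete differentiation, which I will support by confirming dye dilution and excluding a switch to IL-4, IL-5, IL-9, IL-10 or IL-17. Seeing this with the stable line and negative nodes would show that neither invasion nor progression is required.

The evidence behind my expectation is narrow and other labs' findings differ, so I will pilot the day 7 group first. Even a clear result will not distinguish weak dendritic cell activation from suppressive factors draining from the tumor.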